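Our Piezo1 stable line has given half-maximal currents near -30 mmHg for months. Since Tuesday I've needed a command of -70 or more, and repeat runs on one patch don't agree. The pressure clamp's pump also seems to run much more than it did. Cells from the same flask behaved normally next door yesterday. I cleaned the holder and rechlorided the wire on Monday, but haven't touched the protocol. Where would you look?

Look for an air leak at the pipette holder, most likely a seal disturbed during Monday's cleaning. A leak would make the pump work harder and deliver weaker, variable suction to the patch, and the normal recordings next door largely clear the cells.

To locate it, command -50 mmHg and watch the pressure monitor and pump with the tubing blocked just before the holder. Then reconnect the holder, fit a pipette with its tip melted shut, and repeat. If only the second test makes the pump labour, the holder is leaking. If both do, cap the pressure headstage outlet directly to separate the tubing from the instrument.

1. A holder seal is missing, pinched or misplaced. Check the small seal where the silver wire passes through, which is easily lost or nicked during rechloriding, then the pipette gasket's orientation and fit to your glass. Replace doubtful seals and tighten finger tight. Look for fine cracks too, especially if you cleaned with alcohol.
2. The tubing split or loosened when you removed the holder. Trim off the stretched end or replace the length, and reseat the side port and connectors.
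3. Liquid got into the line or pressure headstage, perhaps from a holder reassembled wet. This can make the valve respond erratically. Replace wet tubing and any filter, and follow the manufacturer's drying procedure. If the unit still struggles with its outlet capped, check the supply lines from the pump, then contact the manufacturer.

Borrowing next door's holder and tubing is the quickest fallback, and may get you recording today.

After the repair, zero the clamp and check a few steps with a manometer at the pipette end, because the built-in sensor can read correctly despite a pressure drop downstream. A few patches with midpoints near -30 mmHg will confirm the fix. Exclude the pressure measurements made since Tuesday, as a variable leak cannot be corrected afterwards.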